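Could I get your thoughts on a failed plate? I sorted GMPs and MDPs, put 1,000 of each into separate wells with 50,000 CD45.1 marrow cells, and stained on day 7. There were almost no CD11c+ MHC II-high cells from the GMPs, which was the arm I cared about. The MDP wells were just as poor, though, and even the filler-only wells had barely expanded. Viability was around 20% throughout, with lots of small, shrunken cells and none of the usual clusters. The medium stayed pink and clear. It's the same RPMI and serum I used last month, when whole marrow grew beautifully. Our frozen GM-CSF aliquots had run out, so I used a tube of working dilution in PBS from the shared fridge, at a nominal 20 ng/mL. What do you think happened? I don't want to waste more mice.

My best bet is that the GM-CSF had lost its activity. Dilute cytokine in PBS without carrier protein sticks to the tube and deteriorates in the fridge, so the real dose may have been far below 20 ng/mL. Marrow without growth factor looks just as you describe, with shrunken, dying cells, no clusters and medium that stays pink. Since the unsorted filler failed too, this plate says nothing about your GMPs or your sort.

Get a new vial, reconstitute it as directed, and freeze single-use aliquots at -80°C, at 10 µg/mL or more with 0.1% BSA. Check that both it and the fridge tube are mouse GM-CSF, because human GM-CSF doesn't work on mouse cells.

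Before sorting again, test whole marrow, using frozen cells or a spare femur from someone else's cull. Compare new GM-CSF at 20 ng/mL, the fridge tube and no cytokine, both at last month's density and at this plate's. By day 3 or 4 you should see clusters with the new stock. If the fridge tube looks like no cytokine, you have your answer.

If only the denser wells grow, the plate was too sparse, so use smaller wells or aim for about 200,000 cells per mL. If nothing grows, make fresh medium with glutamine and 50 µM 2-mercaptoethanol and check the incubator's CO2. If everything grows, suspect that day's marrow preparation, such as overlong red cell lysis or hours of waiting, and prepare the filler last and keep it cold.

On the repeat, keep the MDP and filler-only wells and stain them on days 5 and 7 to confirm that the culture works. Even healthy GMPs give few DCs that early, as theirs tend to peak in the third week. Seed enough GMP wells to count donor DCs on days 14, 17 and 21 to find your peak, and change half the medium every three to four days. Freeze leftover marrow in 90% serum and 10% DMSO so future reagent checks cost no mice.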